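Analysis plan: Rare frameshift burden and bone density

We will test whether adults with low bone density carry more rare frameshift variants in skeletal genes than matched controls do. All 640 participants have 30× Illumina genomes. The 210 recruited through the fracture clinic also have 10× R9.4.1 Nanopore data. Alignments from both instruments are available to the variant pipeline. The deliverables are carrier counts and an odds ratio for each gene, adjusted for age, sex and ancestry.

All genotypes will come from Illumina alone. At these depths, including Nanopore can roughly triple calling error despite matched model training, because its inconsistent alleles in repeats obscure good short-read evidence. Indels suffer most, so miscalled frameshifts in clinic recruits could create or conceal associations.

Because findings differ between laboratories, the analyst will first verify this choice on a truth genome withheld from training and thinned to our coverage. We will reconsider only if the indel error ratio, (1 − joint F1)/(1 − Illumina F1), falls below one.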